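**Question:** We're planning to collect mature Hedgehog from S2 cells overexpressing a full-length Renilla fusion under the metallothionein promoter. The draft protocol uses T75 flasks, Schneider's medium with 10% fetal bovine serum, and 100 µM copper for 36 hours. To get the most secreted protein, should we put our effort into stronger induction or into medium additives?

**Best answer:** You're already demanding a lot of product from a recipe meant for routine growth. Once a consumable ingredient becomes limiting, pushing harder gains little. Ammonia-oxidising archaea offer an example: give them more fuel without more pyruvate and growth can stop early, probably because they use up pyruvate disposing of peroxide.

Your consumable is cholesterol, a reactant in Hedgehog's self-cleavage that S2 cells get only from the medium. More copper risks piling up precursor in the endoplasmic reticulum, and you might decide that anchored Hedgehog just won't leave cells.

Work on the medium. Even with serum present, extra cholesterol increases processing and secretion of this kind of fusion, whereas truncated HhN, which needs no cleavage, gains nothing. Start a water-dispersible concentrate at 1× five days before induction, and include it in every change, including the copper medium. Check by blot that the 56 kDa product gains on the 80 kDa precursor. If possible, run a carrier-only flask, since cyclodextrin could affect release itself.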